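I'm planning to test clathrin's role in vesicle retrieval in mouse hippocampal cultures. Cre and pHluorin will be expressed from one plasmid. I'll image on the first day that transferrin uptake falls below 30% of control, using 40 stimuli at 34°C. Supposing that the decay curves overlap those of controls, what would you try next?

The usual suspicion would be that your imaged boutons never received Cre, but the shared plasmid largely answers that.

Look instead at stopping while the loss is still incomplete. An assay satisfied by a fraction of normal function cannot distinguish that fraction from the whole. Proteins only loosely attached to lipid rafts, for instance, resist cold detergent as well as firmly attached ones do.

Retrieval may be equally undemanding. On your chosen day, roughly a quarter of the clathrin could remain, and overlapping curves would understate its importance.

I would continue the depletion. That quarter can sustain nearly normal retrieval although transferrin uptake is mostly gone, while a further halving can bring collapse, even at physiological temperature. Your control can thus succeed too early. This isn't a universal finding, so verify it by imaging sister cultures daily until at least 90% is lost. Stain for clathrin each time, then plot uptake and the initial slope of peak-normalised pHluorin traces against residual protein. Should a block appear, test rescue with wild-type clathrin.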